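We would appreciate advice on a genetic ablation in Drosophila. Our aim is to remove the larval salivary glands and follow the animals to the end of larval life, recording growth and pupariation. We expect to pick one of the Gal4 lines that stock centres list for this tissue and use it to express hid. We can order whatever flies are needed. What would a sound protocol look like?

The choice of driver decides whether you have any animals to follow. AB1-, C147-, T155- and 34B-Gal4 are all listed for the glands, and all give no surviving larvae with UAS-hid. Damage to other vital tissues is the likelier explanation, but faster or more thorough gland destruction would leave you equally in need of another driver.

First, order the GawB-derived hsp70-Gal4 insertion on the third chromosome, along with any candidate of your own. In the absence of heat shock, this insertion is active in the glands in every larval instar and shows no detectable activity elsewhere. With hid, it produces larvae that have no detectable glands and can pupariate. Do not substitute a line merely for sharing its vector, since the four lethal drivers come from GawB too.

Second, make two crosses per driver. One goes to UAS-GFP.nls alone, and the other to a stock with both UAS-hid and UAS-GFP.nls.

Third, place about 50 hatchlings from each cross on fresh, moist yeast paste. It may be more than they need, but they can pupariate on it. Rear them at 25°C with no heat shock. Reporter expression is still gland-restricted at 29°C, and I would stay below 30°C just to be safe from general induction.

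Fourth, examine a few siblings at each instar. Search the reporter-only larvae for green nuclei beyond the glands. The hid larvae cannot settle this, because cells with stray expression may already be dead. Use those larvae to establish when the glands disappear.

Fifth, count the puparia, which tells you how well your particular hid stock and rearing conditions perform.

Accept a driver when its reporter stays within the glands, the glands vanish early enough for your measurements, and sufficient animals pupariate. If your candidate leaves no survivors, draw no conclusion about the need for glands, and move the growth experiment to unheated hsp70-Gal4.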